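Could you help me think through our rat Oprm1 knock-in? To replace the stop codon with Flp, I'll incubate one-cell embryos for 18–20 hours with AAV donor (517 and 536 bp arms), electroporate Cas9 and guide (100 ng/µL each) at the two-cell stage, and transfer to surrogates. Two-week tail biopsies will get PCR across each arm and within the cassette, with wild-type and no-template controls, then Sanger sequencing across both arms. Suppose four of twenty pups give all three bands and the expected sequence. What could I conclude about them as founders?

Let's start with what makes a band: some molecules in the tail DNA carry both primer sites. Each reaction can draw on different molecules, and Sanger sequencing reads only what amplified.

What would we see with no targeted insertion at all? Residual or randomly integrated AAV could give the cassette band, and both arm bands too if their primers lie within the donor. With one primer outside each arm, we would normally lose those junction bands, so correct sequence running into flanking genomic DNA is good evidence of targeting.

Now we draw the two-cell embryo. When Cas9 arrives, we already have two cells and at least four Oprm1 copies, each repaired independently, with further editing possible after replication. One might gain Flp while others remain wild type or acquire indels or large deletions. Even a few percent of correctly edited tail cells could give all three clean bands, while the other alleles remain invisible to cassette-dependent primers. Mosaicism is therefore likely here, and the germline may contain quite different proportions from the tail.

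We could also have tandem AAV copies at the target. Their outer junctions would look perfect and the internal PCR would be positive. This is a realistic outcome with AAV donors, and neither control distinguishes it from a single insertion.

So, assuming external primers, we have four candidate founders with targeted junctions in some tail cells. We haven't shown that they carry a clean single-copy allele or will transmit it. Some will probably transmit Flp below the expected 50%, possibly not at all, and may pass on faulty alleles. We should cross each to wild type and characterise individual F1 pups by sequencing across the whole insertion from outside both arms, measuring donor copy number by digital PCR, and testing for AAV terminal repeats and concatemer junctions. We then establish lines from verified F1 animals.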